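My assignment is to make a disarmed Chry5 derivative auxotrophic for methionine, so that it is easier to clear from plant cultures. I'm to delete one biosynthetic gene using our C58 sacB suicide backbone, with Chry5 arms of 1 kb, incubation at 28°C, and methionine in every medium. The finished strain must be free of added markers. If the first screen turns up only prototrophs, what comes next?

The obvious fear is that mutants would starve before I found them, but the methionine covers that. Less obvious is that I'm relying on a new host to capture DNA that it cannot maintain. Wherever that capture fails, all the later sorting is done on unmodified cells. Chry5 can give no crossovers by a suicide route that serves other strains well, and the cause remains open. I might mistake that for an essential gene, or waste a month on bigger screens and stronger sucrose.

So I'll go back to the supposed integrants with junction PCR. If none is real, I'll switch to a replicating donor, accepting that there's no established yield to plan around. The borderless pVS1 backbone gets sacB, a resistance marker and eforRed. Spectinomycin resistance and sfGFP go between the arms, bounded by FRT repeats.

I'll grow eight transformants separately overnight without antibiotics, then plate on M9 with spectinomycin, 10% sucrose and methionine. Colonies that stay green without reddening on restreaking go to PCR with primers beyond both arms. Finally, I'll excise the cassette with an unstable Flp plasmid and replica-plate to confirm that it has gone too.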